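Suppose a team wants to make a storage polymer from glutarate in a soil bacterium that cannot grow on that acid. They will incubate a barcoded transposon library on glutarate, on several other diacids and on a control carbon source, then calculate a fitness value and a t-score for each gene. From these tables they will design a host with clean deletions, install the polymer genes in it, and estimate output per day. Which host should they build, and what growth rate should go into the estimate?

The answer follows from how a score arises. Barcode counts give each mutant's share of the pool, and fitness is roughly the log2 change in that share relative to a typical mutant. So, approximately:

fitness = doublings of the mutant − doublings of a typical mutant.

On glutarate the last term is near zero. A mutant that creeps through a few doublings over a long incubation can therefore score enormously. The score cannot supply a growth rate for the estimate.

Next, each mutant normally carries one insertion. The table thus contains no test of what two losses do together, and the difference can be large. In a Ralstonia strain on glutarate, deleting a hugely enriched repressor gives very little growth, deleting a weakly enriched one gives none, and deleting both gives robust growth. The reason both are needed is unconfirmed, and other hosts must be checked.

Since neither rank nor a failed single deletion settles a gene's value, proceed as follows.

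1. List regulators with positive glutarate scores, however small. A workable filter is fitness above 1 with a t-score above 4 on at least one test substrate.
2. Delete the top hit in frame. Grow it beside the wild type, in replicate, with glutarate as sole carbon source.
3. If it grows poorly, choose a partner. One workable guide is strong enrichment on a related diacid but not on the control, supported by neighboring catabolic genes or the targets of homologs.
4. Add that deletion even if it gives no growth alone.
5. Compare the double, both singles and the wild type for lag, rate and final density. Include the related diacids, because pool scores can miss costs.
6. If the double fails too, retest clones isolated from the enriched pool.

Install the polymer genes in the single mutant if it grows well enough, and otherwise in the double once it passes. Base the estimate on measured growth.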